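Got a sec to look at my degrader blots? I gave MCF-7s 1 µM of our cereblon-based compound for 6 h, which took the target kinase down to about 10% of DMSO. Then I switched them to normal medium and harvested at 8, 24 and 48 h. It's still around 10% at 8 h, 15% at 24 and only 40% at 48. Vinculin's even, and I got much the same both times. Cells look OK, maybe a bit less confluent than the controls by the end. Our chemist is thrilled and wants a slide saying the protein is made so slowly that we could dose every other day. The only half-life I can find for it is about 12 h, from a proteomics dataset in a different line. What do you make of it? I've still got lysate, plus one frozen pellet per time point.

The slow recovery looks real, but I wouldn't put it down to slow synthesis yet. With a 12 h half-life, you'd expect roughly 40% at 8 h, 75% at 24 h and 95% at 48 h. Yours barely moves for a day and then picks up, so my best bet is leftover compound. Degraders act catalytically, and a medium change after 1 µM can leave plenty in the cells and on the plastic.

The kinase could also turn over more slowly in MCF-7, although growing cells should replenish even a stable protein as they double. That makes the lower confluence interesting: stress or arrest could be reducing synthesis, either through loss of your kinase or through off-target degradation of GSPT1, a known problem with cereblon compounds.

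I'd blot your lysates for GSPT1 and p21, alongside a dilution series of the DMSO sample to check your quantification. Use the pellets for qPCR of the kinase, provided you have a vehicle pellet or can make a matched one. Low mRNA would suggest reduced expression, while normal mRNA leaves carryover and slow translation open.

The deciding experiment is a better washout. Treat at 1 µM and at the lowest dose giving near-maximal degradation, wash three times with warm complete medium, and change it again an hour or two later. Let the cells recover with or without 10 µM pomalidomide to compete for cereblon, including time-matched DMSO and pomalidomide-only controls, and count cells at each harvest. Faster recovery with competitor means lingering degrader. You can also put the 24 h medium on fresh cells for 6 h and look for degradation, though a negative won't exclude intracellular retention. If recovery stays slow, measure turnover by pulsed SILAC, since long cycloheximide chases are toxic.

For now, the slide can say "target remains about 60% depleted 48 h after medium change in MCF-7." Alternate-day dosing may still work, but that needs exposure and target recovery data in vivo.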